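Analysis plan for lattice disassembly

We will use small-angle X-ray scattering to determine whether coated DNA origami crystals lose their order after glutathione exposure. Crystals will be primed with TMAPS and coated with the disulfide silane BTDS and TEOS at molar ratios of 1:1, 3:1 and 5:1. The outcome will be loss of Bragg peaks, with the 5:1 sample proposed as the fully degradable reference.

The reference will instead be crystals coated for 24 hours using only TMAPS and BTDS, because the 5:1 coating on origami crystals does not dissolve in glutathione. Given conflicting results between laboratories, every blend will be tested against this reference at matched dose and time.

Samples will receive three hours with or without fresh 10 mM glutathione, a wash, and three hours in magnesium-free Tris-acetate-EDTA before measurement. Electron microscopy against bare crystals will verify collapse. We will advance BTDS alone, plus any blend whose lattice collapses only after glutathione.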